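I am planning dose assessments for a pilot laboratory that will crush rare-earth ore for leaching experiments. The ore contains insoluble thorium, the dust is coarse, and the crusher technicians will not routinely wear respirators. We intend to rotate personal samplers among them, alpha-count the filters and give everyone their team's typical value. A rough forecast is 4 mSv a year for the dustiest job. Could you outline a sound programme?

Assigning everyone a team air value is standard, but it can understate dose. In heavily exposed mineral sands workers, bioassay can imply intakes several times higher. For your ore, that is a risk to check.

Use arithmetic team means, since geometric means understate cumulative intake. Sample the crusher technicians repeatedly, correct the counts for alpha absorption in the dust, and use 1.7 m³/h for heavy work.

Then predict urinary thorium from those records. If it should be detectable, collect two or three 24-hour urines from about five highly exposed technicians and from unexposed controls, for ICP-MS. Subtract background and divide by the ICRP prediction for 1 Bq/day over each person's exposure period to obtain intake in Bq/day.

Start with slow Type S absorption, 10 µm dust and nose breathing, then vary all three. Finer dust or mouth breathing narrows the intake gap but raises dose per becquerel, and the comparison cannot settle which estimate is right.

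If the estimates roughly agree, recheck occasionally. If urine is consistently higher, tighten dust controls and investigate samplers and particle size.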